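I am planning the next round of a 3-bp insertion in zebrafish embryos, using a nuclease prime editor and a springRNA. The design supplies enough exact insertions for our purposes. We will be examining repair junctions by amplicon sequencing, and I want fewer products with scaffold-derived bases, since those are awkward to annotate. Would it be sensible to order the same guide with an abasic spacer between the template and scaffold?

Yes. The spacer disappoints people who want more exact insertions, because it gives no detectable increase in those even when their share of edited reads climbs. They need a pegRNA with a short homology arm. You already have enough exact product and want less scaffold incorporation, which is what the spacer delivers. Keep the target, insert and primer-binding site unchanged, and run your current guide alongside so you can compare scaffold-containing reads as a fraction of the total. Go ahead and order the spacer version.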